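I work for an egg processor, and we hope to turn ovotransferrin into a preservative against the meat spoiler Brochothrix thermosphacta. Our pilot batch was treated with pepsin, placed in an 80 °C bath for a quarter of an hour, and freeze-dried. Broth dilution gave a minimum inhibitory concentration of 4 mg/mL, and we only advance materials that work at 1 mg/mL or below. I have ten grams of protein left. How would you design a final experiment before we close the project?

I would spend that protein finding out whether the water bath cost you activity. Repeating the pilot would reproduce any damage along with the result.

With lactoferrin, heat inactivation of pepsin can raise a digest's minimum inhibitory concentration (MIC) something like twentyfold. This can happen even though its best-known peptide, lactoferricin, withstands heat, possibly because the mixture relies on larger fragments or cooperating peptides. The mechanism is unproven and ovotransferrin may behave differently, so test it directly.

1. On each of three days, dissolve 1 g of protein to make 20 mL at pH 3.0. Add 30 mg of pepsin and incubate for four hours at 37 °C.
2. Give 10 mL your usual bath treatment.
3. Add 1 M NaOH dropwise to the remainder, stirring until the reading settles at pH 8.0. This disables pepsin without heat.
4. Cool the heated portion and bring both to the same pH and salt content. Freeze-dry them whole, since size separation can also lose activity.
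5. Run both on SDS-PAGE to see whether intact protein remains and could be contributing.
6. Test twofold dilutions against B. thermosphacta beside undigested ovotransferrin and an enzyme blank containing equal salt. Calculate concentrations from the starting protein and apply a single endpoint, such as at least 50% growth inhibition.
7. For each day, calculate heated MIC divided by unheated MIC.

If the ratio keeps reaching four, remove the bath from your process. A difference of one dilution tells you little. Judge the unheated material against your 1 mg/mL limit, and drop the digest if it still fails. If it passes, check that it offers something over the intact protein, then confirm that it works in meat, including any cooking after addition.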